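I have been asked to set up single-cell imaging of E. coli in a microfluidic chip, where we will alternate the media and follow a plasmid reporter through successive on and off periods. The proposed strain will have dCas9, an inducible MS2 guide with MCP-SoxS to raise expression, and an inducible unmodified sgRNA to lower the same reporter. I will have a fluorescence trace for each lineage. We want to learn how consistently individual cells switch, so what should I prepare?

Before booking the microscope, I should give the off guide the same MS2 scaffold as the on guide. With an unmodified sgRNA aimed at the same gene, activation is very weak even before that guide is induced, and I could mistake a poor circuit for unresponsive cells. Inducing it also suppresses activation without any target, so dimming alone would not demonstrate repression at my site.

Matching the scaffolds restores activation and removes that targetless effect. I'll keep the off site downstream of the promoter, where the guide represses even with SoxS attached. I can't assume its strength will be unchanged, so I'll measure the off level.

This behavior is known from small reporter circuits in one strain, and results differ between labs, so I'll check it on the chip. I'll load a second strain lacking the off site and give both strains no inducer, each inducer and both. The off inducer should leave the second strain's activation alone, and the on inducer by itself should brighten both strains similarly.

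If that holds and the off level is low enough, I'll collect the lineage traces with the matched strain.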